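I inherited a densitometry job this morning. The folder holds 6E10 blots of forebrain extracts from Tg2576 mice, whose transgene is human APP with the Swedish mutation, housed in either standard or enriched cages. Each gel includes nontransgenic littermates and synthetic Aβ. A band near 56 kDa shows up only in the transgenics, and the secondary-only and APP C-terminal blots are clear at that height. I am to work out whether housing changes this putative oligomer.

Do I need more tissue first? If these mice also expressed human tau, I would want a tau-only transgenic lane, because such lysate can give a 55 kDa 6E10 band, perhaps by cross-reaction, and nontransgenic controls would miss it. But Tg2576 mice have no human tau, so that explanation cannot apply, and their littermates are the right comparison.

I will proceed normally by checking for saturation, subtracting local background, normalizing to total protein and comparing housing groups while blinded. I will describe the band as a putative Aβ assembly.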